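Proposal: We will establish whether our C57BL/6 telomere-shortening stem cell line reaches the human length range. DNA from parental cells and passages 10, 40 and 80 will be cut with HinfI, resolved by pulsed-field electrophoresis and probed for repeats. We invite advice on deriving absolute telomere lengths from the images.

Review: The images give an aggregate, of which only one share is wanted. Assigning it all to that share exaggerates most when the share is small. Manganese disappearing from a hydroponic tank, for instance, greatly overstates plant uptake, because much goes elsewhere, possibly into precipitates.

Here the unwanted share is subtelomeric DNA, about 10 kb per mouse fragment and much less in humans. Short mouse tracts will look two to three times too long, and could fall well below a human sample that they appear to match.

Please build in a correction. Load the four digests equally, after fluorometric quantification, and regress each lane's mean fragment length on its integrated signal. Extrapolate to zero signal and subtract that intercept. Compare the resulting estimates, with uncertainties, against human repeat lengths.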